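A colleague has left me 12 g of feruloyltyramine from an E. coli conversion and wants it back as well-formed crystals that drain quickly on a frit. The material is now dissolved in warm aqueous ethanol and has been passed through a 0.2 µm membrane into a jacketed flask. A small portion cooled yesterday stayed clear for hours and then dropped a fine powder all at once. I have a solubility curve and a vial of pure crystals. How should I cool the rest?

I remember that seeding this compound can backfire. That happens when it precipitates in a live culture during substrate feeding and must be collected on a coarse filter that lets cells through. There I would let it nucleate alone.

My flask, however, holds a membrane-filtered solution in aqueous ethanol. There are no cells or broth, and I control supersaturation through temperature. This is an ordinary recrystallization, and yesterday's sudden shower of powder is just what seeding is meant to prevent.

I will cool to a few degrees below the saturation temperature and add about 1% seed by mass, or 120 mg, slurried in a little cold solvent. After checking that the seeds persist, I will stir gently for an hour, then cool at roughly 0.1–0.2 °C per minute so that the existing crystals take up the solute. After a final cold hold, I will filter, rinse with a little chilled solvent and dry to constant weight. A look under the microscope and an HPLC assay will confirm crystal quality and purity.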